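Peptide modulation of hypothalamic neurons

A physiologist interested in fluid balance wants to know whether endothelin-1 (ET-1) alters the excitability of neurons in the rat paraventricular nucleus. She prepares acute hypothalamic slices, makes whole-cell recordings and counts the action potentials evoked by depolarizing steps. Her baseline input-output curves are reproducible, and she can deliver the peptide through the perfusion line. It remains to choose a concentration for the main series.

Use the highest concentration that leaves the slice's blood vessels unchanged, beginning with pilots at 50, 100 and 200 pM. Give each dose to a fresh slice while imaging a large vessel near the electrode. Accept it only if the vessel keeps its diameter, the tissue stays still and series resistance remains within 15% of baseline for 30 minutes.

The custom of applying peptides at 10–100 nM to overcome poor penetration fails with ET-1 because vessels remain contractile after slicing. Their constriction disrupts recording, probably by displacing tissue. At 1 nM and above, spikes can disappear altogether, so silence does not demonstrate signaling through the neuron's own receptors. Vehicle controls miss the problem because they constrict nothing, and antagonists are ambiguous because they also act on vessels.

At the accepted dose, compare firing and threshold current with time-matched vehicle recordings, and do not escalate to enlarge a modest effect. The guide value of 200 pM rests on limited evidence from mouse amygdala. In rat hypothalamus, the vascular threshold, the receptor and even the direction of the response must be established afresh.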